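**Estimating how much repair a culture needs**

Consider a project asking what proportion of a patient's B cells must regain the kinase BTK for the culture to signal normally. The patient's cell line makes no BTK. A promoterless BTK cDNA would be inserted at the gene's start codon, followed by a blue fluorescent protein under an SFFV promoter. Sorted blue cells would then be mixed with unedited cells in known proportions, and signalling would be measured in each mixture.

The usual approach treats every blue cell as repaired, but a separately driven marker can shine without the intended protein. At SH2D1A in patient T cells, promoterless cDNA followed by EFS-driven GFP turns about half the cells green without restoring the missing protein, SAP. Should BTK behave likewise, every mixture would overstate its repaired share.

About five days after a pilot edit, stain for BTK alongside healthy, unedited and donor-only controls. Build the mixtures from blue counts only if blue and BTK-positive fractions match, depend on the nuclease and show healthy BTK levels per cell.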